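An enzymologist would naturally assume that a flat trace means a dead enzyme. Yet impaired versions of enzymes that rupture bacteria can leave a suspension cloudy for an hour before clearing it. A recording just long enough for the normal enzyme misses their activity altogether.

Reproductive biologists face a similar trap. In certain mutant mice, the signal for embryo implantation fails on the standard day but works a day later, because the uterus matures late. In each field, normal timing makes a postponed response look impossible.

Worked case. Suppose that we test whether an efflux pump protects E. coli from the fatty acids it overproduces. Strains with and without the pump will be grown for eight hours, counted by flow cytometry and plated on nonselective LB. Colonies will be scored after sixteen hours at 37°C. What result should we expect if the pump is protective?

Sixteen hours is an allowance made for healthy cells, so it risks excluding any that are capable but behind schedule. An apparently bare spot of agar is equivalent to the flat trace or the unready uterus. Similar production strains can differ by days in colony appearance, probably through differing recovery from injury. If the pump rescues cells that resume growth slowly, its benefit will be understated or invisible.

The mice need their treatment rescheduled, whereas these plates simply need longer observation. After the first count, store them at room temperature without letting them dry, and record new colonies each day. Five days is a starting point, resting on limited evidence. Continue until both counts have been unchanged for two days. A protective pump should then give more colony-forming units per total cell, whichever strain finishes first.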